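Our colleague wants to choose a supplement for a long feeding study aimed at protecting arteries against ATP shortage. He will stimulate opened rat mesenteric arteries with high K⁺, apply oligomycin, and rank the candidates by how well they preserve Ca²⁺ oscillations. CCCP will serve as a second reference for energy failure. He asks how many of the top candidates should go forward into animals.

The whole ranking rests on rescue from oligomycin. In these arteries, that drug curbs oscillations at least in part by increasing reactive oxygen species (ROS), so an antioxidant supplement could come first without preserving any ATP. Agreement with CCCP offers no assurance, because the mitochondrial antioxidant MitoTEMPO reduces oligomycin's inhibition while CCCP's is unaffected.

Evidence from different labs is mixed, so he needs to characterize his own assay. He should record before and after 1 µM oligomycin or 1 µM CCCP, each alone and with 10 µM MitoTEMPO. Vehicle and MitoTEMPO-only arteries must continue oscillating over the same period. He should measure total ROS as well as superoxide, which alone may not reveal the increase.

Recovery beyond MitoTEMPO's own effect means that rescue in this assay cannot be equated with ATP protection. If nothing recovers, he should confirm that any ROS rise was blocked. Any surviving inhibition calls for an ATP assay, since depletion is only one possible explanation.

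Run this comparison before shortlisting, and advance only candidates that also preserve measured ATP.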